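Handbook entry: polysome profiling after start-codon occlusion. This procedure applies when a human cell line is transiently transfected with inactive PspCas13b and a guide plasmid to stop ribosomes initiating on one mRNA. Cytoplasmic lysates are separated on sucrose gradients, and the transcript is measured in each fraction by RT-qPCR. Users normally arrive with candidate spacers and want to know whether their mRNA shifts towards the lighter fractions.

1. Express the guide from the human U1 promoter, about 400 bp, so that it is capped and exported. This choice matters most. The customary U6 guides are largely retained in the nucleus and may leave the gradient unchanged.
2. Begin the transcript with adenosine. Guanosine works less well, and pyrimidines make initiation imprecise.
3. Substitute a 30-nucleotide spacer and then the direct repeat for the complete snRNA body. Exclude stem-loop 4 and the Sm site, since the latter sends RNA back to the nucleus.
4. Preserve the roughly ten native downstream nucleotides and the 3′ box, so that the end is processed correctly. Add no other terminator.
5. Use export-tagged protein without nuclear localisation signals, because ribosomes are cytoplasmic. The tag alone will not bring enough guide out.
6. Screen spacers with active Cas13 first, so that a poor spacer is not mistaken for failed blocking.
7. Profile the same spacer under U1 and U6, each beside its own non-targeting control. Support comes chiefly from reporter assays, so establish the shift for your transcript.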